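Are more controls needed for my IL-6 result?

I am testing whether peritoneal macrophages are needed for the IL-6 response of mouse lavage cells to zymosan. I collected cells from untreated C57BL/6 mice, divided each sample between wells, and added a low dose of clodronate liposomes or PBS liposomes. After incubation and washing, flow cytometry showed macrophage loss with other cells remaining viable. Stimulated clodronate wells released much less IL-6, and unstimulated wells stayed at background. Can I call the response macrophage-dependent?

Yes, for these cultures. Attribution becomes difficult when clodronate liposomes are injected into a living mouse's abdomen. Even small doses drain to the blood and remove Kupffer cells, and omental macrophages may also be affected, so an outcome could reflect losses at several sites. You added the liposomes after collecting the cells. They had no route to a liver or omentum, and examining those organs would add nothing.

Go ahead with the usual paired analysis. Average replicate wells for each condition within each donor, then compare stimulated IL-6 between the clodronate and PBS-liposome conditions, treating the mouse as the experimental unit. A paired t-test on log concentrations is reasonable if the log differences are roughly normal. Report the fold change and its confidence interval, and show the unstimulated values, macrophage counts and viability of the remaining cells.

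You can conclude that the lavage cells' IL-6 response depends substantially on macrophages. That wording allows for macrophages either making the cytokine themselves or prompting neighboring cells to release it.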